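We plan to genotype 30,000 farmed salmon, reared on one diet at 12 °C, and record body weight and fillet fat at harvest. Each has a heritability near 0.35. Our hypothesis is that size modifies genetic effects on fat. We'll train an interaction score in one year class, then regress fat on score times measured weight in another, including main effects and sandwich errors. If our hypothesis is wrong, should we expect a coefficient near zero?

Consider how your two measurements relate: they are inherited traits that develop together, and either might shape the other. When an explanatory variable is partly made from the thing being explained, a model can succeed just by recovering that ingredient.

There is therefore more than one way for you to be wrong. Imagine that stored fat affects growth, with a strength set by a genetic value g. Weight now includes g×fat. Your training scan picks out the variants behind g, and score times weight becomes something like g²×fat. Because a square is never negative, this tracks fat. You should then expect a positive coefficient even though size modifies nothing. It would recur in each new year class, and sandwich errors can't help, because the estimate itself is displaced.

To separate the possibilities, take measured weight out of the product and use its polygenic score, which is computed from genotypes and lacks the g×fat term. Get the weights from an additive scan in the training class, standardize the scores, and verify that this one predicts weight in the test class. Measured weight and both fat scores remain as main effects. Run everything again with weight as the outcome, correcting for both tests. I can't promise calibration or power in large fish families, since the evidence is mostly simulated and assumes unrelated individuals. Before interpreting either direction, simulate no interaction and each one-way interaction on your actual genotypes, and check that only the planted direction is detected above chance.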